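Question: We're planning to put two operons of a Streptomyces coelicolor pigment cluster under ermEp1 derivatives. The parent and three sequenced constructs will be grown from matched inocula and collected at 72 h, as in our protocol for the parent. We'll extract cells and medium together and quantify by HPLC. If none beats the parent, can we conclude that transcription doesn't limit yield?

Best answer: The usual objection would be pigment staying trapped in the mycelium, but you're extracting that along with the medium. My concern is that a condition chosen for the original is being passed unchanged to its redesigned versions. Changing a system can move its optimum, and testing only at the old one then conceals improvements.

Enzymologists meet this with caspase-8. For reasons still unknown, it cuts one of its protein targets weakly in standard neutral buffer and much better in mild acid, so the routine assay understates its role.

Your neutral buffer is the 72 h collection. If the constructs are still producing when the parent has finished, a tie could hide a substantial gain, and you'd abandon a useful strategy.

For pamamycins in S. albus, swapping in nominally constitutive ermEp1 derivatives can set onset back from about 12 h to 24 h and add days of production. That evidence covers one cluster and host, so for yours it's only a suspicion. To settle it, sample triplicates every 12 h from inoculation to at least 96 h, continuing until all curves flatten, and compare maxima. Establish promoter timing and strength with reporters, confirming expression in the cluster by RNA. Before drawing conclusions about transcription, also test single replacements and unequal pairs, because poor balance between operons could cancel a gain.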